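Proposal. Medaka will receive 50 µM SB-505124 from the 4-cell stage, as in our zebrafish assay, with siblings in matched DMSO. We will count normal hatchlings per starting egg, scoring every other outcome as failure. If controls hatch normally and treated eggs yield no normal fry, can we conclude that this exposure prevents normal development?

Review. Solvent toxicity would ordinarily be the worry, but the matched controls cover it.

The schedule comes from another species, which can mislead when poor tolerance at the chosen age is mistaken for a specific effect. Indeed, medaka given this drug before the blastula stage disintegrate for unknown reasons, whereas 7.5 µM at the blastula stage produces the somite, nervous system and eye defects of Nodal loss.

That distinction matters when one needs intact embryos or wishes to name a mechanism. Your endpoint requires neither. A disintegrated egg and a cyclopic embryo both count as failures, so early destruction may well occur without changing the answer. Proceed with the 4-cell start. The supposed result would support your conclusion about this exposure as written.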